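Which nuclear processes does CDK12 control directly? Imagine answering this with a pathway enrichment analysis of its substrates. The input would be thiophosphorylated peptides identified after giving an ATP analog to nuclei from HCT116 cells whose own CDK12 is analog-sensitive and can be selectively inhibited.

Most people would analyze the knock-in's list directly. But pathways are scored from detected sites, and detection requires enough transferred label, which inhibition never tests. Here labeling is too sparse to reveal even the polymerase II C-terminal domain. It follows that labeling must rise. Expressing additional analog-sensitive CDK12 achieves this, exposing that substrate and roughly quadrupling the candidates. Added enzyme might also label false targets, so verify cyclin K binding, then seek decreases in inhibitor-treated cells at normal expression, including THZ531 for CDK13 redundancy. Confirm pivotal sites with purified kinase, and run enrichment on the supported proteins.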